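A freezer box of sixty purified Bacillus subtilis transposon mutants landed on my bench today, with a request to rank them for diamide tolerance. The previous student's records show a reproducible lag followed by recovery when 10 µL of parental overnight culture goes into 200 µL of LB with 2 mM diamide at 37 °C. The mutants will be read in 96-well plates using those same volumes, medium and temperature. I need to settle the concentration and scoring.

Is there any reason to change the dose? There would be if I were asking scattered cells to form colonies on diamide agar. A broth concentration can be about tenfold too high there, probably because isolated cells cannot deplete the compound as a liquid population does. Here, both the calibration and the ranking use liquid LB with the same inoculum and volume. The existing dose applies, so I will use 2 mM.

I will grow the overnight cultures alike and check that their densities are comparable, since a heavier inoculum shortens the delay. Each well gets 10 µL of culture in 200 µL of medium with freshly added diamide, and each plate gets at least three parental wells.

Over 30 hours, I will record when each well reaches OD600 0.5. Mutants that beat the parental mean by more than one standard deviation make the shortlist, ordered by mutant time divided by parental time, smallest first. Before crediting any gene, I will want a clean deletion tested at several concentrations, because the order may shift.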